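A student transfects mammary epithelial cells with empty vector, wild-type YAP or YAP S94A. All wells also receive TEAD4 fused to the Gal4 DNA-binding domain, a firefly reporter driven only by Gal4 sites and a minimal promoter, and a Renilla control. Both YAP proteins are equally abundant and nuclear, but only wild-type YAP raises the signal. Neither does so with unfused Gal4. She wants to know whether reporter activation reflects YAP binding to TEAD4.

**What comparison would most people make first?**
They would divide firefly by Renilla, normalize to vector and attribute the mutant's inactivity to lost TEAD binding.

**When can that reasoning mislead?**
It can mislead for endogenous responses such as IL6 induction or sphere formation, because S94A also weakens SRF association. Those questions call for TEAD depletion in cells expressing wild-type YAP.

**Does that concern apply here?**
It does not. YAP activates this reporter only through the tethered TEAD4, so the design already identifies the partner. She can accept the usual reading.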